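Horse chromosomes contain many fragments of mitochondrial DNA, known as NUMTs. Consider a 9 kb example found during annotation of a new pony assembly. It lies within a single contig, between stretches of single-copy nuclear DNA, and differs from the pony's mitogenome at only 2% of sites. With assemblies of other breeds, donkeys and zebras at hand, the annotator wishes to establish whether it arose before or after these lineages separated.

Dating begins with a comparison of identity across assemblies. An old NUMT can keep its correct position while its bases are apparently replaced by true mitochondrial sequence during assembly. If 10% divergence is thereby reduced to 2%, about four fifths of its age disappears. Most loci escape this, and the cause remains an inference, so each candidate needs its own check.

Retrieve the locus from each genome by its flanks, and align all copies to the same doubled mitogenome. Nearly equal identities corroborate the pony sequence. A markedly lower value in other breeds calls for reconstruction from raw long reads anchored in the flanks. Until then, no date should be assigned.

Next, examine the distribution. A copy in donkeys and zebras places the insertion before their split from horses, whereas cleanly joined flanks in several genomes suggest a later origin.

A verified recent copy is dated as (1 − f) × T. T is the age of the reconstructed ancestral equid mitogenome, and f is the proportion of subsequently changed sites at which the NUMT carries the modern base. Use alignments exceeding 150 bp without the control region, and state a range after checking the distribution and a mitochondrial tree.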